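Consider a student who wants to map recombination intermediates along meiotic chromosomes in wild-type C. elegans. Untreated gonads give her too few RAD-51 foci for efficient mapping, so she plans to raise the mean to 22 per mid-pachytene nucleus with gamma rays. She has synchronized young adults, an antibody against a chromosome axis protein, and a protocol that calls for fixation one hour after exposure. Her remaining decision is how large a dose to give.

Her target is a count of visible foci, which break yields predict poorly. At 2 to 2.3 breaks per nucleus per Gy, she would choose about 10 Gy and see only around 12 foci, including endogenous ones. Each Gy adds roughly 0.7 foci. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51, so foci should never be reported as breaks.

Between about 10 and 30 Gy, the working estimate is:

Dose in Gy ≈ (target foci − 5) / 0.7

For 22 foci, this gives about 24 Gy. The relation comes from one laboratory and experience elsewhere is mixed, so she must test it. She should expose worms to 0, 10, 20, 30 and 45 Gy and count at least six gonads per dose, across two biological replicates, in deconvolved three-dimensional stacks. She then interpolates and verifies the dose on independent animals.

Generous overdosing would undermine her map. About 80% of foci normally occupy the outer thirds of the axes, a bias that survives 30 Gy but largely disappears at 60 Gy.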